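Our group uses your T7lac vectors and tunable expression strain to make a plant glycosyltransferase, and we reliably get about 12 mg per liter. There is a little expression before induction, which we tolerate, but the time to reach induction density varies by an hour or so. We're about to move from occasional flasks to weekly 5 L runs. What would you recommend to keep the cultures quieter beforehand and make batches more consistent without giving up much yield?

I'd add 0.5 to 1% glucose to plates and starters to suppress basal T7 polymerase, and standardize the inoculum, the likeliest source of that variable hour.

Freeze single-use aliquots from one good clone, grow starters at 30°C without letting them sit saturated, and inoculate prewarmed medium at OD600 0.05. Use one medium lot, and carbenicillin if you select with ampicillin.

If your strain tunes T7 lysozyme with rhamnose, leave glucose out of the main culture because it represses that promoter. Instead, compare 0, 100, 250 and 500 µM rhamnose in flasks, choosing the quietest that preserves yield. If it tunes by IPTG dose, try 0.2% glucose in the main culture.

Keep your current induction conditions, and run the first 5 L batch beside a flask. If only the large culture falls short, check aeration and cooling first.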